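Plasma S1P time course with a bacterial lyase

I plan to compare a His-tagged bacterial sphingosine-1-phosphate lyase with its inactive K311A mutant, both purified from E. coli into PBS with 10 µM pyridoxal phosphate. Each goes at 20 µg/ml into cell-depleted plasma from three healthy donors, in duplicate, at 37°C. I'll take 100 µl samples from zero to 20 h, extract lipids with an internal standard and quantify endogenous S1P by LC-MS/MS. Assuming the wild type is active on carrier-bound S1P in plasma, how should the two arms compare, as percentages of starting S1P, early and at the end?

The wild type should deplete S1P while K311A leaves it near its starting level. Background breakdown could blur that contrast if it consumed most of the S1P in both arms. However, S1P is chemically stable at 37°C and plasma pH, and its rapid clearance in vivo depends mainly on cells, which have been removed. Any slow loss to soluble phosphatases is shared by both arms and measured by the mutant control.

The expected contrast therefore holds. As rough estimates, wild-type samples should fall to 10–30% or less within the first hour or two and to a few percent by 20 h. K311A samples should stay near 100% early and around 80–100% at the end.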